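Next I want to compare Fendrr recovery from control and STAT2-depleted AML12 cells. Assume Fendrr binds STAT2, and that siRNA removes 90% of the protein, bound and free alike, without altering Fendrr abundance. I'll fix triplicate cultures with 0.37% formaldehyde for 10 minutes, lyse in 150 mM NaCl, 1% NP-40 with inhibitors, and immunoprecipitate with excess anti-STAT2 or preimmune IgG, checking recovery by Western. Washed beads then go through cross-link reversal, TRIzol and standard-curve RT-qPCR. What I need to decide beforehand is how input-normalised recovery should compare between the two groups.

I start with what the ratio measures, which is the fraction of total Fendrr captured with STAT2. The input is unchanged by assumption, while the bound pool falls to a tenth. With limiting antibody, both lysates might fill the beads and conceal the depletion, but excess antibody should capture a similar fraction of STAT2 from each. I also needn't invoke the remaining protein binding more RNA, since bound and free STAT2 are stated to fall alike.

Next I ask whether the losses really cancel. Mild fixation captures only some complexes, NP-40 may leave some nuclear material behind, and cross-link reversal is incomplete. These lower absolute recovery, but both groups are the same cells under the same chemistry, so they should lose similar proportions. It would take a severalfold difference between groups to obscure the effect, and I see no reason for one. The standard curve handles amplification efficiency, provided the weaker samples remain within its range and the inputs undergo the same reversal.

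What won't scale with STAT2 is RNA sticking nonspecifically to beads and antibody. That adds a similar floor to both groups and compresses the raw ratio. For illustration, if control recovery is 1% of input and IgG gives 0.1%, the depleted sample should give about 0.19%, an apparent fivefold fall. Subtracting each group's IgG value restores the tenfold difference. Background would only hide the effect if control enrichment were itself weak, which the preimmune samples will reveal.

I therefore expect input-normalised Fendrr recovery to be markedly lower after depletion, at about 10% of control once IgG background is subtracted, with raw values approaching the IgG level. The Western should show a similar fall in precipitated STAT2. I'd use that as confirmation and avoid dividing by it, since Fendrr per recovered STAT2 should stay about the same.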